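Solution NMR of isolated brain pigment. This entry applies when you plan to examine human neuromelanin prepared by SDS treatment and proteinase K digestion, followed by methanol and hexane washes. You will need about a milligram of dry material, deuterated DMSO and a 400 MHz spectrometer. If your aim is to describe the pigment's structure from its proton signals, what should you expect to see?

Expect most of the solid to stay undissolved and the melanic part to give no detectable signal. The first spectrum can be dominated by minor soluble compounds that survive washing, so absence from a solvent blank does not place a peak in the pigment. Step 3 is the main safeguard.

1. Carry a tissue-free blank through all tubes and reagents. Its peaks come from handling and can be discounted.
2. Stir about 1.0 mg very slowly for 48 hours in 0.7 mL of 99.8% DMSO-d6, then centrifuge. Retain the liquid, which holds whatever leaches most readily.
3. Give the same pellet two further rounds in fresh solvent, storing each extract separately. The series distinguishes removable signals from lasting ones without using more tissue.
4. Add the same amount of internal standard to each extract. Acquire about 8192 scans with WATERGATE water suppression and apply 1.5 Hz line broadening. Keep settings identical so that changes reflect the samples.
5. Examine important peaks in the first extract by HSQC and water-suppressed diffusion spectroscopy (DOSY), which report on attached carbons and molecular size. Set a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths of 512 transients each. Do not expect diffusion to separate free dolichol from similarly sized pigment components.
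6. Overlay the spectra, using 5.1 ppm as the reference because dolichol signals persist. Any peaks at 3.7, 4.6 and 5.5 ppm disappear. These belong to smaller molecules, perhaps leftover protein, with no covalent link to the dolichol-bearing material. Check whether 7.2 ppm goes after two or three rounds, as limited evidence indicates.
7. Describe peaks as removable or persistent. A removable compound is not necessarily foreign, and a persistent one is not necessarily covalently bound.
8. Choose the spectra to interpret. Uniform fading means that soluble material is running out, so depend on the first extract's DOSY. Where particular peaks fall against 5.1 ppm, repeat until the proportions stop changing, then assign from the later extracts.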